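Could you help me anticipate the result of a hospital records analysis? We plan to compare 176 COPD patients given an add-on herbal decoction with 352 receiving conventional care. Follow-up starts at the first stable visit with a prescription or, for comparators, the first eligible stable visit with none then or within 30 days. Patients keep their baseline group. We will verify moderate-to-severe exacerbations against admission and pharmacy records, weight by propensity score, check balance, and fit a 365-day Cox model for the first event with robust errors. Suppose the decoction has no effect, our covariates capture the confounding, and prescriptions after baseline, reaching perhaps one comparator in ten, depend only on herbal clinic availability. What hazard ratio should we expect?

Propensity weighting makes the two groups resemble each other in their measured baseline characteristics. If those characteristics capture the confounding and the weights balance them, both groups have the same underlying risk of exacerbation. The Cox model then compares their rates of first events, counted from a stable visit in each group. Because patients keep their original assignment, it estimates the effect of starting the decoction at baseline versus not starting it then.

That does leave up to a tenth of the comparators, about 35 people, counted as untreated while taking the decoction. For this to move the hazard ratio, starting it would have to change their risk, and you have stipulated that it does nothing. They will exacerbate just when they would have anyway, and all their time and events remain in the comparator group. Even with an effective treatment, this much crossover would mainly pull the estimate modestly towards 1.

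Nor does the timing of prescriptions give recipients a head start. Their clock begins at the prescription, so they receive no credit for event-free time spent waiting for it. The 30-day rule looks briefly ahead, but it affects few patients, and prescribing driven only by clinic availability should not appreciably sort them by prognosis.

**You should expect a hazard ratio of about 1.0.** The actual estimate will scatter around that value according to the number of events. If about half the patients have an exacerbation during the year and the weights are moderate, the standard error of the log hazard ratio would be roughly 0.14, giving a 95% interval of roughly 0.75 to 1.3 around an estimate of 1. A result such as 0.9 or 1.1 would be unremarkable, and the interval should include 1 in about 19 of 20 such studies.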